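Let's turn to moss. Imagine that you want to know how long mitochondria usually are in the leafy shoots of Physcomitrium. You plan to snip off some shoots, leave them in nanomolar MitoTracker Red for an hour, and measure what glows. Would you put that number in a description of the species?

Test it first. In cut Arabidopsis leaves, two hours in concentrated dye gives longer mitochondria than unstained reporter tissue shows. We don't know that for moss, but your gentler dose doesn't clear you, because soaking could be the culprit. Repeats would just share any bias.

So take moss with a mitochondrial reporter and compare three groups blind: fresh, stained, and soaked without dye. Measure dye fluorescence in stained shoots and reporter fluorescence otherwise. Unless stained and fresh lengths agree within a margin that wouldn't matter, publish the value from unstained shoots imaged within four minutes.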